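Cultured rat fat is used to measure how the hormone angiotensin II suppresses a fat-handling gene. Visceral fat from fed animals at midday responds, while fat from fasted animals seems unresponsive in identical medium, probably because a signalling protein is scarce. In general, a uniform assay doesn't undo what tissue went through beforehand.

**Exercise**

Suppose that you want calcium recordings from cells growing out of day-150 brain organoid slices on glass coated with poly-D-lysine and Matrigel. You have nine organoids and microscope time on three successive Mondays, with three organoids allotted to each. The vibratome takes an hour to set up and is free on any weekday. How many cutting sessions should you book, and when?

**Solution**

A single session saves effort, but gives the three replicates different pasts. Time afloat after cutting corresponds to the rat's fast, and attachment to the hormone response. The later sets would wait one and two weeks, and slices floated even for days can fail to stick, perhaps because their surfaces heal. You could lose two of your three recording days.

Book three sessions, each on the Wednesday before imaging, and keep the remaining organoids intact. Each time, cut at 200–250 µm, allow 1–3 hours of recovery, and plate that day. Change the medium on Friday. Don't slice ahead to spare the waiting organoids some necrosis, since the dead core tends to drop out and the surviving ring attaches and sprouts.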